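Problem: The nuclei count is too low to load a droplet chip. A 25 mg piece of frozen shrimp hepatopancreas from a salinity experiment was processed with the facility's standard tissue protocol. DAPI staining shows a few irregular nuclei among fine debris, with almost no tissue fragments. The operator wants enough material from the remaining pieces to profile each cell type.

Likely cause: The nuclei were released and then destroyed. Standard protocols often include about 0.03% Tween-20, but freezing and thawing already open these cells, leaving their nuclei exposed to it. Longer lysis makes matters worse, and RNase or protease inhibitors should not be expected to help.

Remedy: Remove both the detergent and the lysis incubation. Transfer the next piece, still frozen, to 1 mL of chilled 75 mM NaCl, 5 mM Tris (pH 7.5), 0.5 mM CaCl₂, 11 mM MgCl₂ and 0.01% BSA. Limit disruption to one minute of mincing and one of pipetting, split between P1000 and P200 tips. Pass through a 40 µm strainer followed by a 20 µm strainer, and rinse with another milliliter. Add 3 mL of wash (the same buffer with 40 U/mL RNase inhibitor replacing BSA). Centrifuge for five minutes at 500 g and 4°C, then resuspend in 500 µL.

Verification: This remedy rests on qualitative observations, so stain again. Blebbing calls for gentler handling. Disrupt further only if nuclei remain visibly trapped in cells or fragments.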